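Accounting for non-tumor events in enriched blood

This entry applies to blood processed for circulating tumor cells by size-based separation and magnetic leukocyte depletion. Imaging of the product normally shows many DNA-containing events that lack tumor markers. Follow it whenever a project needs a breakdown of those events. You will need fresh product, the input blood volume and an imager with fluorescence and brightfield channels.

1. Include fluorescent concanavalin A with the DNA dye, tumor markers, CD45/CD16, glycophorin A and CD41. It marks bare nuclei, which surface antibodies miss and which can be the leading class, greatly exceeding erythroblasts.
2. Establish its threshold with isolated nuclei and intact cells, because whole cells also bind some lectin, especially when permeabilized.
3. Remove tumor-positive events from the analysis. Record lectin-positive, lineage-negative events as bare nuclei, using brightfield to rule out cytoplasm.
4. Assign leukocytes by CD45/CD16, erythroblasts by glycophorin A, and megakaryocytes by continuous CD41 and morphology, since dots indicate platelets. Require the other three stains to be negative, and leave ambiguous events unclassified.
5. Divide each count by input milliliters and, separately, by all DNA-positive, tumor-negative events, to show both burden and composition.
6. Sum the four shares, which can top 90%. If yours are much lower, troubleshoot staining before pursuing rare lineages.
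7. Process healthy blood identically for a local baseline. Expected proportions are provisional and may shift with size cutoff, lysis or depletion strength.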